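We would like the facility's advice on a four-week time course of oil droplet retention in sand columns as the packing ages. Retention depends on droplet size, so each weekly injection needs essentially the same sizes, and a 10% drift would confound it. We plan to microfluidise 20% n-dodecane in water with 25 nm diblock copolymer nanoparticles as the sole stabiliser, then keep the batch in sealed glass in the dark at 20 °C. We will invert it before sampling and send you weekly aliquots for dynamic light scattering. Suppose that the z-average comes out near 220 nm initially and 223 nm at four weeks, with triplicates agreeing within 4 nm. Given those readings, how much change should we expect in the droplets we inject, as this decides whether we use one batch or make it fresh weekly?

What would those readings establish? The change is 3 ÷ 220, or about 1.4%, within your replicate spread. That shows a steady z-average, but retention depends on the whole size distribution.

Could the batch change in storage? Sealed, dark glass largely removes evaporation and photochemistry, inversion reverses creaming, and firmly adsorbed particles resist coalescence. None of these necessarily stops Ostwald ripening, in which oil diffuses from small droplets to large ones.

Isn't dodecane too insoluble for that? For bare droplets, radius cubed grows at 8γDSV/(9RT). Using approximate SI values for tension, diffusivity, volume-fraction solubility and molar volume, I get (8 × 0.05 × 6×10⁻¹⁰ × 5×10⁻⁹ × 2.3×10⁻⁴) ÷ (9 × 8.31 × 293) ≈ 1.3×10⁻²⁶ m³/s, or 13 nm³/s. Growth of 10% would take (121³ − 110³) ÷ 13 ≈ 34,000 seconds, under half a day. Your particle shells could slow this greatly, but they would have to arrest it almost completely.

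Wouldn't the flat z-average prove that they had? Not necessarily. Shrinking droplets may leave collapsed shells that still scatter, while growing ones carry oil into a sparse, micron-sized population. Such droplets give relatively little backscatter per unit of oil and can cream out of the beam. The average could therefore hold steady while the distribution broadens, and triplicates would share that blind spot.

How much change should you expect, then? I cannot bound it below 10% from these readings. I consider a larger drift in volume-weighted size a realistic risk, though it is inferred and the shells might prevent it.

Which plan would I choose? I would make the emulsion fresh weekly and inject it at a fixed age, which I am fairly confident will match sizes better. Because preparations can also differ, check each one by a volume-sensitive method such as analytical centrifugation.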